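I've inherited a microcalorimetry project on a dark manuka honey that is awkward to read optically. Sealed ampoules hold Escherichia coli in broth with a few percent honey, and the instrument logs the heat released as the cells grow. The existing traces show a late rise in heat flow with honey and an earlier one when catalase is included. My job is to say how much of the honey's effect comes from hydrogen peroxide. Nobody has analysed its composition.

It is tempting to call that whole shift peroxide. But manuka carries methylglyoxal (MGO), whose inhibition catalase can also weaken, and measuring heat won't separate the two.

Since the content is unknown, I'll bracket it with artificial honeys at 200, 600 and 1,500 mg/kg MGO. Each gets the same dilution as the real honey, with and without catalase. I'll run for 24 hours and compare onset times, because low doses chiefly postpone growth. My threshold will be 10% of the untreated peak heat flow, and each delay will be measured against broth with the same catalase treatment. Ampoules that never cross can't enter the subtraction.

Let P be the hours of delay catalase removes from honey, and R the hours it removes from an MGO control. The peroxide share then falls roughly between (P − R) and P, each divided by the honey's delay without catalase. I'll show this for all three MGO levels. If R matches P within error, peroxide remains unproven. This adjustment hasn't been validated, so I'll also assay the diluted honey for peroxide.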